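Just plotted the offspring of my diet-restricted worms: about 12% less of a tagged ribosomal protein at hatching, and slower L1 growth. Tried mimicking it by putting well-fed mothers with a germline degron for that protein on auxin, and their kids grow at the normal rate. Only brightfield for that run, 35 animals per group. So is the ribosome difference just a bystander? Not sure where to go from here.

You can't call it a bystander yet, because that run doesn't show that the offspring inherited less of the protein. Check which promoter drives your TIR1 first. With gld-1p, hatchling ribosomal protein can stay normal even at 1 mM auxin, possibly because it acts mainly in the distal germline and oocytes make up the loss. If that's yours, cross in sun-1p::TIR1, which stays active into the early embryo.

Repeat the run with fluorescence at hatching, then follow growth in the same animals. Try 0, 0.1, 0.25 and 1 mM auxin for 24 hours from L4 at 25°C, looking for doses that give a 12% drop (start with 0.25 mM for sun-1p) and a somewhat larger one. Include auxin-treated mothers lacking TIR1, plus diet-restricted mothers of the degron strain as your positive control. If nothing dims, look at the mothers' gonads. If those stay bright, check the TIR1 genotype and make fresh plates. If hatchlings still don't dim, change the driver.

Measure growth over the first few hours after hatching, since larvae replenish ribosomes and largely recover during L1. Thirty-five per group may miss a small effect, so check whether your confidence interval excludes the slowdown seen with restriction, and aim for about 100 per group across three separate days.

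If a matched reduction slows growth, ribosomes probably contribute. If growth stays convincingly normal, that reduction isn't sufficient alone, though I'd confirm with a second ribosomal protein or rRNA that whole ribosomes fell. Then I'd look at yolk provisioning and maternal insulin or TOR signaling. Meanwhile, check that your original 12% holds per unit volume, because maternal diet also changes hatchling size.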